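A tube of A2B5-positive, PSA-NCAM-negative cells from embryonic rat dorsal forebrain holds mostly neurons. That same surface profile yields glial progenitors from spinal cord, but forebrain neurons share it, so even a flawless sort collects them. A selection rule is exclusive only among the cells on which it was tested.

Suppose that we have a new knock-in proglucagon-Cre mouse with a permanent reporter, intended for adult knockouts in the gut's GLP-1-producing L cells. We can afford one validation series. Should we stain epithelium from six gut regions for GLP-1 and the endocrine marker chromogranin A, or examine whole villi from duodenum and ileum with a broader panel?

We are again trusting one rule in an unsurveyed setting, where checking only the expected cells can conceal others that qualify. Cre does our sorting, and labelled cells beneath the epithelium would be our neurons, their effects wrongly assigned to L cells. Unwanted neurons can be lost in culture, but a deletion stays in the mouse.

The related BAC proglucagon-Cre labels hormone-negative mesenchyme in villus cores after birth, by an uncertain route, and those cells can apparently cause a knockout phenotype. For our knock-in this is only a suspicion, which the second design can test. Stain adult sections for GLP-1, vimentin and α-smooth muscle actin, search many villi, and count the lamina propria beneath the epithelium as carefully as the epithelium itself.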